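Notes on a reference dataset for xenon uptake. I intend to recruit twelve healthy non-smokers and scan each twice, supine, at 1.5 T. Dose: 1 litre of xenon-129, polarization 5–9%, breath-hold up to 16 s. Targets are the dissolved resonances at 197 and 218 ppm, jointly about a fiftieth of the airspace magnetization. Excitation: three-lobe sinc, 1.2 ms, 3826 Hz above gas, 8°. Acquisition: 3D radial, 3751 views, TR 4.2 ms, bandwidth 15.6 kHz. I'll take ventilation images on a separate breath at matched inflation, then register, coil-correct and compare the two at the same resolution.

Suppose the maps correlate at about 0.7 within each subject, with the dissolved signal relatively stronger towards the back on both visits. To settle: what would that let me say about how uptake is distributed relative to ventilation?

Let's start with the pulse. Sinc excitation comes from proton imaging, where the unwanted pool is usually comparable to the wanted one, so slight leakage is harmless. Here the gas is fifty times larger, so we need to check the margin.

We have a passband of roughly ±1.7 kHz, covering both dissolved peaks and leaving gas well outside. Still, a gas flip of just 0.016° would contribute a tenth as much signal as the dissolved pool, so some leakage is plausible. Could it impersonate uptake? Gas sits 3.8 kHz off resonance and accumulates several phase cycles along each radial readout, so it mostly smears into haze instead of reproducing ventilation detail. It also offers no good explanation for dorsal enhancement relative to the gas image itself. One spectrum with this pulse would quantify it.

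Separate breaths and noise will lower the correlation, so we cannot call all the unshared variance physiological. However, matched inflation and registration make a repeatable dorsal bias from mismatch unlikely.

We can therefore say that uptake broadly follows ventilation but is relatively greater in dependent lung when supine. That fits greater tissue density and capillary blood volume per unit of gas there, although the combined signal cannot separate those contributions or measure perfusion directly.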